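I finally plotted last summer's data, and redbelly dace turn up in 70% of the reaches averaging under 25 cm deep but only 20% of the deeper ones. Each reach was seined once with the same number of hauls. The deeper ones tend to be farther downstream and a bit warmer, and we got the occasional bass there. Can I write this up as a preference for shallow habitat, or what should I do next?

Not as a preference yet. You can report that dace were caught more often in shallow reaches, but seines can work worse in deep water, so equal hauls could produce that pattern even if dace were equally widespread. Depth is also tangled up with temperature, stream position and bass. The pattern may well be real, since redbelly dace typically favor cool headwaters, but they often use the pools within them.

I'd work through it in this order.

1. Check the data you have. If you recorded hauls separately, see whether dace appeared in a smaller share of hauls in occupied deep reaches. If other small minnows also drop off with depth, suspect the net.

2. Test detection directly. Revisit about ten deep reaches without dace and a few shallow ones in the same season. Where underwater visibility exceeds about 1 m, snorkel first, then seine as before. Snorkeling often finds dace that a small seine misses, even in slight haze, though it works less well in the shallowest reaches. In murkier water, follow the seine with baited minnow traps or electrofishing. Finding dace in several supposedly empty deep reaches would show that missed fish could explain at least part of the gap.

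3. Separate depth from position. Fit a logistic regression with continuous depth and either drainage area or temperature, allowing roughly ten of the rarer outcome per predictor. If they're tightly correlated, add deep, cool headwater reaches and shallow downstream ones. Dace in the former but not the latter would point to temperature or position.

4. Treat bass as an open explanation. Seines miss them easily, so occasional catches could mean plenty of predators. Record them while snorkeling, or with electrofishing or angling.

5. For a stronger paper, survey 40 or so reaches three times within a few weeks and fit an occupancy model with depth affecting both detection and occurrence. If you mix methods, let depth and clarity affect detection separately for each. Claiming preference also requires comparing depths used with depths available within reaches.

If more fieldwork isn't possible, give sample sizes and confidence intervals and write, "Redbelly dace were detected more often in shallow reaches (70% versus 20%), although depth covaried with temperature and stream position and may have affected capture efficiency."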